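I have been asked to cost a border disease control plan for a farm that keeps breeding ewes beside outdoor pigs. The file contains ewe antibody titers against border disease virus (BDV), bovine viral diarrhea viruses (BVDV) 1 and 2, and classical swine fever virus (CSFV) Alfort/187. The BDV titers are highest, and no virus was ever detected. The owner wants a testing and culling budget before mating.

My whole budget depends on this being BDV, and the file does not establish that. Its only CSFV strain belongs to genotype 1. A CSFV-related ovine pestivirus could give exactly this ranking, because its antibodies can neutralize genotype 2 well, BDV modestly and genotype 1 poorly. Waiting for a high Alfort/187 titer before investigating would miss it. With pigs next door, I need to know.

I will ask the reference laboratory for parallel endpoint titrations that add the genotype 2 strains Diepholz and Catalonia01, since one serum can differ severalfold between them. I also want two BDV strains, one of them local, and the ovine virus if they hold it.

For every ewe, I will take the top titer per species and divide first place by second. If BDV consistently leads by four or more, with genotype 2 counted, I can budget for probable border disease. If genotype 2 beats BDV and BVDV by that much, the veterinary authority must rule out swine fever first, although such titers do not prove it.

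This pattern is poorly tested, especially in older infections, so I will also budget for sequencing from weak lambs.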